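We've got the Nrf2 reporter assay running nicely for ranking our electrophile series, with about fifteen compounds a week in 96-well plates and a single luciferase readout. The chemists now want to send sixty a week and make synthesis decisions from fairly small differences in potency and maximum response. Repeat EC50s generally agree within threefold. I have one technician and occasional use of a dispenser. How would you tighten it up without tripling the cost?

I'd spend the effort on independent repeats and pay for them by moving to 384-well plates. With threefold scatter, a twofold difference between single runs means little, and extra wells on the same day won't fix that.

Run ten-point, threefold dilutions in single wells on three separate days, using fresh dilutions. Sixty compounds then take about nine plates a week, and 25 microliter cultures keep reagent use near that of twenty 96-well plates. Book the dispenser for seeding and luciferase addition. If access is too patchy, stay in 96 wells, triage at three concentrations and give the best fifteen full curves.

Use one bank of assay-ready frozen cells and one serum lot, since electrophile potency shifts with cell density and serum binding. Fix the exposure time, match DMSO at 0.2 percent and make aqueous dilutions just before dosing. Put a sulforaphane curve on every plate and express maxima relative to it.

Add a same-well fluorescent viability readout, because toxicity can truncate curves and distort both maximum and EC50. Where curves turn over, the concentration giving twofold induction often ranks compounds better.

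Before switching, run twenty existing compounds twice and calculate the minimum significant ratio. Tell the chemists that smaller differences are ties, and settle important close calls side by side, confirming finalists by NQO1 induction.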